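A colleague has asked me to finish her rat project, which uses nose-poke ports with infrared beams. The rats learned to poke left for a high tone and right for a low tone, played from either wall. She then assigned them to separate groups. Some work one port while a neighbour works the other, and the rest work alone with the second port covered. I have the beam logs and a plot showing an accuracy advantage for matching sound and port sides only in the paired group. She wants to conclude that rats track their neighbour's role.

Most people would start by testing the group-by-compatibility interaction. But these rats were never taught that doing nothing can be correct. A lone rat that pokes after every tone gets all its go trials right and all its no-go trials wrong. Balanced trials then yield 50% wherever the sound comes from, and that forced zero could create the interaction.

I will first extract each rat's poke rate for its assigned tone (H) and the other tone (F), in both groups. Accuracy is (H + 1 − F)/2. If both rates are near one in the lone rats, the control tells me nothing.

In that case I will use a central speaker, begin with forced-correct trials, and then allow errors, rewarding correct pokes and correct waits. I will stretch the wait from one second to the full window, advancing after two consecutive 40-trial blocks at 80% correct. Then I will retest both groups, confirming that H stays well above F.

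An effect in lone rats would show that no neighbour is needed. Evidence for that outcome is thin and varies by lab, so I must check it here. If the control failed and I cannot retest, I will report that these data cannot establish co-representation.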